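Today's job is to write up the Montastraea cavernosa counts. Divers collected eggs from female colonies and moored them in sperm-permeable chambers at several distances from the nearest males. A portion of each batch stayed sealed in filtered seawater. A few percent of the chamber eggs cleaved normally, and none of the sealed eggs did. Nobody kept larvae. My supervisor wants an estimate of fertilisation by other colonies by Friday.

A cleaving egg does not show whose sperm reached it, so I need to consider the possible sources. That becomes a problem in hermaphrodites that can self, because eggs collected in bundles come with their parent's sperm. There, a low count can be entirely selfing, which may start too late for the controls to catch, and only larval genotypes settle the matter.

These eggs came from females of a species with separate sexes. The donors supplied no sperm, so any that fertilised their eggs came from another colony. I do not need larvae to establish that.

I will do the ordinary analysis. For each chamber, I will divide normally cleaving eggs by eggs scored and subtract the matching sealed value, which is zero here. Those blanks show no sign of sperm contamination during collection or of cleavage without sperm. Then I will summarise by distance with confidence intervals, treating females as the replicates. Friday's report will give the few percent as fertilisation by other colonies.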